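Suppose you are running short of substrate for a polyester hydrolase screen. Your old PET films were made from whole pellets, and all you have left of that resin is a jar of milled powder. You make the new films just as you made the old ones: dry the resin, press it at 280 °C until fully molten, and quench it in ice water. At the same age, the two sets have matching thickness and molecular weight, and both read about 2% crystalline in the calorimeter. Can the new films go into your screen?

Yes, accept them on the measurements you have, and run the screen with your normal controls.

Some of you will have hesitated at the word "milled", so let us recall when that worry is justified. If the enzyme is going to meet the powder itself, low crystallinity can mislead you. A mill can leave chains disordered yet immobilized, and this rigid amorphous material is harder to digest than the mobile kind. You would detect the change as a smaller jump in heat capacity at the glass transition than the unground pellets show.

But what happened to our powder on its way to the assay? We melted it completely. In the melt the chains move freely again, and whatever arrangement the mill imposed is erased. The structure of the film is set by the quench, which was the same for both sets. Melting would not undo chain breakage, but the molecular weights agree too. So the matching crystallinity means what you would ordinarily take it to mean, and you can start pipetting.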